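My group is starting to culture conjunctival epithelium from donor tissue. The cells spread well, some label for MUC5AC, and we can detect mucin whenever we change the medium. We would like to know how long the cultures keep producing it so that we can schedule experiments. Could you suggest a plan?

Let a time course set your schedule. Save freshly isolated cells from every donor as the benchmark, then harvest parallel cultures weekly. Track four things: MUC5AC mRNA, full-size MUC5AC on a blot, mucin in lysates, and mucin released over a fixed interval. Divide the last two by total cell protein.

Work only within the period when all four hold up, sampling earlier if week one already shows a steep loss. Labeling and release alone would make that window look too long, because they can continue after the message and almost all intact protein have gone.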